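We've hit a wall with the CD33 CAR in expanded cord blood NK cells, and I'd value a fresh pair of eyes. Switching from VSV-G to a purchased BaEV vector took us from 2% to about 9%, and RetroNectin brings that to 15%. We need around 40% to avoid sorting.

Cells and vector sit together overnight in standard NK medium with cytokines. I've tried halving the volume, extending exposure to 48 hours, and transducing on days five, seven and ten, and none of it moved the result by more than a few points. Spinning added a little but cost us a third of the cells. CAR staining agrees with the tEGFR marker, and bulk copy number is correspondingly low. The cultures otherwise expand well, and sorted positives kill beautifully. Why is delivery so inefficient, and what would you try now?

The variable you haven't changed is the medium, and I'd start with its viscosity. Thickening to about 3 centipoise (cP) can raise BaEV transduction of NK cells severalfold, perhaps by prolonging receptor contact. That could put 40% within reach, though it's unproven in cord blood NK cells.

Use roughly 56 kDa methylcellulose, calibrating 0.1 to 0.8% dilutions by viscometer at 37°C. Compare a final 2, 3 and 5 cP with your current method, since too thick loses benefit. Skip RetroNectin in the thickened wells, as it adds nothing there, and wash after 24 hours.

I'd also test three other possibilities on RetroNectin, without spinning the cells:

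- Human serum or plasma can inhibit the vector through complement and other factors, some of which survive heat inactivation. Wash twice and transduce in serum-free medium with cytokines, restoring serum after four to six hours. Compare with your usual medium on both NK cells and Jurkats at a nonsaturating dose. Improvement in both implicates the serum.
- Your effective dose may be low, because suppliers' p24 or genome titres overstate infectious units. Titrate on your NK cells alongside Jurkats, since titres depend on cell type, then try functional MOIs of 2, 5 and 10. Spin vector alone onto the coated plate at 2,000 g for two hours at 32°C before adding cells, which avoids your losses.
- Antiviral sensing becomes likelier if Jurkats transduce well but NK cells stay low without serum. Try BX795 at 2 to 6 µM from 30 minutes before exposure, wash it out after six hours, and recheck killing.

Stain your mocks for CD33 too, since expanded NK cells can express it and fratricide could cost you yield as transduction improves.

Read tEGFR on days four and ten. If you remain short, magnetic tEGFR enrichment is gentler than sorting, and RD114-pseudotyped gammaretrovirus is well established for cord blood NK cells.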